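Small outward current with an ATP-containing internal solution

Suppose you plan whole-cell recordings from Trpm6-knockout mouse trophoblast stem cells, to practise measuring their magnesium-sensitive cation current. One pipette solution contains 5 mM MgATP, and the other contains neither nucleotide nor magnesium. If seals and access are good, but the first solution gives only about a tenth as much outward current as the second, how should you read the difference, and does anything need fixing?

Read this as the ordinary inhibition of TRPM7 by millimolar MgATP. Nothing needs fixing.

Predicting the amplitude takes more care when cells express native TRPM6 alongside TRPM7. In wild-type mouse trophoblast stem cells, TRPM6 protects the current only partly, giving an IC50 near 3.2 mM. Anyone expecting the complete insensitivity of heteromers overexpressed in HEK 293 cells can then overestimate the current about threefold at 5 mM.

Your cells are Trpm6 knockouts, so they have no heteromers and no such protection, whatever accounts for the difference between those two systems. Their IC50 is near 1.5 mM, and roughly 10% remaining at 5 mM is what you should expect. There is no reason to apply the wild-type curve or to hunt for missing current.

Continue with your normal checks of leak and series resistance, and compare cells at the same voltage and time after break-in. Use the Mg2+-free, nucleotide-free solution when you want a large current to practise on, and report the smaller current as MgATP-inhibited TRPM7.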